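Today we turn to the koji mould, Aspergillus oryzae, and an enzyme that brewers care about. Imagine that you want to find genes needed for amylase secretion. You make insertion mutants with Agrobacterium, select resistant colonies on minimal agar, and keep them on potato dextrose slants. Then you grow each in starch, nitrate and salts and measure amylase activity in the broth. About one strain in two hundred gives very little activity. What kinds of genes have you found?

You would like to say secretion genes. But a mould that cannot grow also releases little enzyme. You may object that minimal selection already removed mutants needing extra nutrients. Picture that plate, though. It was covered with untransformed hyphae and bacteria, and a deficient colony may have lived on what they released. This feeding is a proposed explanation, so check for yourself whether your strains can grow without company.

Why worry about a few survivors? Their share of the hits is f times p divided by h, meaning their frequency, times their chance of scoring, over the hit rate. Without their nutrient, p is nearly one. If they are one in two thousand strains and you keep one in two hundred, they are a tenth of your hits.

First, then, take each hit through a single spore on rich medium, make sure it carries no bacteria, and wash the spores. Second, place equal numbers on rich agar, selection agar with the drugs omitted, and your starch medium. Separate the strains, include the parent, and record colony width and density about a week later. Those two steps matter most, because they remove the neighbours.

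Third, try minimal medium with single carbon sources, including sucrose, glycerol, ethanol and organic acids. Fourth, sort the patterns. A strain healthy only on rich agar is a possible auxotroph. One that struggles everywhere probably has a general defect, and one that fails on particular substrates probably cannot use them. Remember that a real amylase mutant may struggle on starch while thriving on sucrose.

Fifth, attempt rescue with mixtures of amino acids, vitamins or nucleobases, then narrow down to one compound. Try ammonium too, in case nitrate assimilation is broken. Do not name a biosynthetic gene from poor growth, because faulty peroxisomes can give the same picture.

Sixth, return to the broth, measure biomass, and see whether the supplement restores both mycelium and amylase. Report how many strains fall into each group, and claim a gene only after complementing it or deleting it independently.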